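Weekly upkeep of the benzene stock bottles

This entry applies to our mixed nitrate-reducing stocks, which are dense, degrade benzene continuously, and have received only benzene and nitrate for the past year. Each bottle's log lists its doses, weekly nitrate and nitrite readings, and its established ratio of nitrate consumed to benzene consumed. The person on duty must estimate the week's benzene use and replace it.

Nitrate reduction can run ahead of benzene use after heavy dilution into fresh vitamin-containing medium, where non-degraders may grow first. These active stocks have had no fresh additives for a year, so use the normal conversion.

1. Subtract today's nitrate concentration from the value just after the last feed. This isolates the current week's activity.
2. Multiply by the liquid volume. Working in micromoles gives a replacement dose that includes benzene drawn from the headspace.
3. Divide by the bottle's logged ratio to obtain benzene consumed. That ratio already accounts for biomass and for any reduction beyond nitrite. For example, 40 µmol of nitrate at a ratio of 10 corresponds to 4 µmol of benzene.
4. Replace the calculated benzene and the consumed nitrate, so that neither becomes limiting.
5. Record the nitrite concentration, because a buildup can inhibit the culture.
6. Log both additions and the new nitrate concentration, since these provide the baseline for next week's calculation.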